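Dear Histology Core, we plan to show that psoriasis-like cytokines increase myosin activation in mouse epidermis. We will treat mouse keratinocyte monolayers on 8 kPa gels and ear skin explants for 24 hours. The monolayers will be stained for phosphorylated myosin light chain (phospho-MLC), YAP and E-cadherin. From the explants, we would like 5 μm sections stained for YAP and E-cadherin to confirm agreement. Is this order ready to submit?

Thank you for checking. As written, the order measures your main quantity only in the simpler system and relies on companion markers in the real one. Responses that travel together in a flat culture can part company in a layered tissue, perhaps because the cells are anchored differently.

Your explants could match the gels for both YAP and E-cadherin while their phospho-MLC falls, and you would report a rise. This split occurs in human keratinocyte models. Junctions break up and YAP enters nuclei in both, but phospho-MLC increases in monolayers, even on very soft gels, and decreases in stratified epidermis. For the thinner epidermis of a mouse ear, that is only a suspicion.

Please add phospho-Ser19 and phospho-Thr18/Ser19 MLC stains to the explant order, and send untreated explants fixed at the same time in the same way. We will map the normal distribution, then compare background-subtracted intensity and border continuity in each layer. Base your statement about epidermis on the explants' own treated/control ratio, whichever way it points.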